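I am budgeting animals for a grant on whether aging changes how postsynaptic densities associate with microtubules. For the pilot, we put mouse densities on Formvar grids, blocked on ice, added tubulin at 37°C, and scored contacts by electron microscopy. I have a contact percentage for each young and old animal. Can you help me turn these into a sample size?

Ordinarily you would use the pilot's difference and variance, but yours may partly reflect microtubules adhering to the film, since cold-blocked Formvar can be sticky at 37°C. Rerun the pilot, following the cold blocks with 10% goat serum plus 1:100 protease inhibitors for 15 minutes at 37°C before adding tubulin. Prewarming without protein covers nothing. The bias has no established size, so measure it on sample-free grids with and without the warm block, using unblocked grids to confirm assembly. Once warm-blocked blanks are almost empty, calculate animal numbers from fresh counts.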